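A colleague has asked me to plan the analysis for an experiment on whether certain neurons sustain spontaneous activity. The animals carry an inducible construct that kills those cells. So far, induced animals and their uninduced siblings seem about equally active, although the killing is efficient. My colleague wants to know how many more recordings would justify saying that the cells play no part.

Sample size can wait until I know whether the uninduced animals are healthy. This design measures only what induction adds. If the construct already disrupts the cells, I could obtain a very precise zero for neurons that matter a great deal.

I know that worms with miniSOG in their touch neurons can crawl poorly without ever being illuminated. Labs disagree on this, and its reach to other cells is unknown, so our own animals must supply the answer.

I need construct-free animals of the same background, both treated and untreated, recorded alongside the carriers. I also need a setting where losing the cells would show, verified with a known inactive mutant. For worm touch neurons, that would mean undisturbed hermaphrodites on food, with mec-4 mutants as the reference.

I'll begin with untreated carriers minus untreated noncarriers, then estimate how much more treatment changes carriers than noncarriers. Both intervals must account for plate and day.

A baseline deficit would send us to independent or lower-expression lines, without yet implicating the neurons. With no deficit and no effect of treatment alone, I'll keep the sibling comparison and calculate the sample size.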